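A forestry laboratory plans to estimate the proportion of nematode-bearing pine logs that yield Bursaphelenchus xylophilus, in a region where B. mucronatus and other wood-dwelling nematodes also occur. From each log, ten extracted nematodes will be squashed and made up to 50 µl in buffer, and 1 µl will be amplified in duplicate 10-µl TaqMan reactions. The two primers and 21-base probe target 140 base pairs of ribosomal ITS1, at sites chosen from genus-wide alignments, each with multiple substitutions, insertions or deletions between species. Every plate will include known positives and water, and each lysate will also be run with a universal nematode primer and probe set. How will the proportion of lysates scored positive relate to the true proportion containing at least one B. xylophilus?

The two proportions should agree closely.

Using only a fiftieth of the lysate might seem to risk missing a single B. xylophilus among ten nematodes. However, each worm has hundreds of nuclei, each carrying many ribosomal repeats, so even modest DNA release should supply roughly hundreds of targets or more per reaction. That is ample for TaqMan detection.

False positives from B. mucronatus or other nematodes are unlikely because both primers and the probe must bind, and all three sites differ at multiple positions between species. The universal assay flags failed lysates or strong inhibition, while the known positives and water check for reaction failure and contamination.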